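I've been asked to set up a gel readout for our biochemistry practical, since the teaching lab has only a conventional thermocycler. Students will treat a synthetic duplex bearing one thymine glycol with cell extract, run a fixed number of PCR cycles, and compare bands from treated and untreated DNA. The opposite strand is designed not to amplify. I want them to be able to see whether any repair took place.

With flanking primers, read-through could give me a convincing band without repair. I'll instead have one primer span the thymine glycol, placing an A against it and just one more base at the 3′ end. That should delay unrepaired product by roughly five or six cycles. I need plain, non-proofreading Taq, as our proofreading mix would shrink the delay to about one.

My sequence may behave differently, so I'll check endings from one base before to two beyond the lesion on pure damaged and undamaged DNA. Then I'll stop cycling before the damaged band catches up.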